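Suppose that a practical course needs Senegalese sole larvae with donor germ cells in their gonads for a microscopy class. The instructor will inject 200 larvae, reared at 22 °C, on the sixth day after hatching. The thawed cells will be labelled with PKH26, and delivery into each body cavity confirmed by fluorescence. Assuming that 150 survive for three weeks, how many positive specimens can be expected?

Missed injections might seem the main uncertainty, but every delivery will be verified.

Delivery, however, is different from acceptance, and this plan places cells in a host at a very early point in organ formation. Although immature animals are less equipped to reject a graft, their tissues may not yet be able to house it. Where that ability is short-lived, the best results come at an intermediate age.

The sole gonad is thought to be such a tissue, though this is unproven. The yield has to come from experience with the species: on day 6, expect no more than about one in ten. The class would have roughly 15 specimens or fewer, and the instructor might wrongly suspect the cells.

The better plan is to wait until metamorphosis is starting, about day 10 at this temperature. Inspect the batch daily and inject larvae near 5.2 mm that have not fully settled. The same number of survivors should then provide about 150 × 0.27, or 40 positives. Further delay loses the gain, since by day 16 incorporation is back to around a tenth or less.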